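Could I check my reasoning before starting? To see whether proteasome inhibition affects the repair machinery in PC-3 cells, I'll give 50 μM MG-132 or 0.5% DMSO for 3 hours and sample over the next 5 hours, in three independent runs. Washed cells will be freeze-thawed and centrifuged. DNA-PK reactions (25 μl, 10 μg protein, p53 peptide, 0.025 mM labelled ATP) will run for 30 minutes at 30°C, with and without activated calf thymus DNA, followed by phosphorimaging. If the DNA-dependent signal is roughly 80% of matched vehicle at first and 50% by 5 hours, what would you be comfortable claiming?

The DNA-PK peptide assay was developed with purified enzyme and extracts of human cells rich in Ku and DNA-PKcs. It relies on abundant soluble enzyme, little endogenous DNA, and no inhibitor in the extract. PC-3 cells are human and should supply ample enzyme, while the reaction without DNA accounts for other kinases. The question is whether treatment changes the other properties.

Carried-over MG-132 could conceivably inhibit the kinase directly. However, 10 μg of protein represents roughly 0.1 μl of cell volume, so even 50 μM inside the cells would become about 0.2 μM in the reaction, before any loss during washing. This peptide aldehyde targets proteases and would have to be an unexpectedly potent kinase inhibitor to halve the signal. Carry-over should also be greatest at the first sample, whereas the deficit grows with time. It is an unlikely explanation.

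Cell injury is more plausible at this dose. Apoptosis can cause DNA-PKcs cleavage, reduce its recovery, or release DNA fragments that raise the background and shrink the DNA-dependent difference. To explain a 50% loss at equal protein input, this would need to affect a large share of the cells within eight hours of first exposure. That seems unlikely in the relatively apoptosis-resistant PC-3 line, although some contribution is possible. Stable signals without added DNA and a blot showing intact DNA-PKcs would help define the mechanism.

If the three runs agree, the supportable claim is that MG-132 treatment is followed by a progressive fall in extractable DNA-dependent protein kinase activity in PC-3 cells, from about 20% below matched vehicle initially to about 50% below at five hours. The later decrease is the firmer result. It is consistent with proteasome inhibition affecting this repair component, but does not itself establish the mechanism or show that double-strand break repair is impaired.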